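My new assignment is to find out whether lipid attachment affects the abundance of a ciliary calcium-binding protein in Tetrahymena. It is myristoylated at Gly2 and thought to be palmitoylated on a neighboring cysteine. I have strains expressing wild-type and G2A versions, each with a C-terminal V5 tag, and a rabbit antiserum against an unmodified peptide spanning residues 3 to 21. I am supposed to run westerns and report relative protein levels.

Equal amounts of myristoylated and unmyristoylated protein need not give equal bands with an N-terminal peptide serum. The modified form can be practically invisible. That can happen with a polyclonal, on fully denatured samples, when the immunogen starts beyond the glycine. I should therefore be ready for a faint or empty wild-type lane without calling it low expression. This rests on very little evidence, and our serum might be fine, so I will build the test into the job.

1. I will enrich both proteins as standards, with G2A as the unmodified one.
2. I will verify myristoylation independently, through tritiated myristate incorporation or the 210 Da it adds to intact mass. To call a standard fully modified, I will want the mass data.
3. I will probe twofold dilutions of each with the serum and with anti-V5. This matters most. Plenty of V5 signal alongside little serum signal means the protein is on the membrane and the serum is missing it.
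4. I will add a cysteine mutant and a double mutant. G2A probably loses palmitate as well, so I need the full set to tell whether myristate, palmitate or the substitution explains any difference.
5. I will calculate serum over V5 within the linear range, scaling the unmodified standard to one. The scaled value is r for fully myristoylated protein and R for a sample.

With r around one, either antibody can report abundance. With r around zero, abundance must come from V5, and the serum becomes a probe for unmyristoylated protein. I could then estimate that fraction as (R − r)/(1 − r), after testing the assumed additivity on mixtures of known composition.

If a lane is blank with both antibodies, I can say nothing about myristoylation. A missing serum band is informative only when V5 shows that the protein is there.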